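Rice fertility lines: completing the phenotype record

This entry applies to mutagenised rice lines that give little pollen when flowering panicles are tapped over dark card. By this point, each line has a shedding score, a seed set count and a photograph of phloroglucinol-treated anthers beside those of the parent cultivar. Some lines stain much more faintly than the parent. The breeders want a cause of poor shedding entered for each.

1. Enter "undetermined" initially, even for complemented lines. Phloroglucinol mainly reports coniferaldehyde residues, so pale anthers may be lignified and open normally around aborted pollen.
2. Section anthers through flowering from at least three plants each of line and parent, because opening must be observed.
3. Alexander-stain intact anthers, because tapping cannot distinguish trapped grains from missing ones. Filled grains stain purple and aborted walls green.
4. Enter "failed dehiscence" only for closed or late-opening anthers holding pollen. For normal opening with collapsed grains, enter "pollen abortion" and record the faint staining separately.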